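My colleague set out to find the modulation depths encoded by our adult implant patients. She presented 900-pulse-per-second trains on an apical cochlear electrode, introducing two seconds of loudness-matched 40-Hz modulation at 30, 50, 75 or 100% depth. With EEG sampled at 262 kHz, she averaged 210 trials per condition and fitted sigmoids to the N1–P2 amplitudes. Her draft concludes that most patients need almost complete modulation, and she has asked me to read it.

The conclusion does not follow. N1–P2 marks a change, and in implant users it is usually missing at partial depths that remain encoded. Her sigmoids probably rest on one real point, which no fitting option can repair.

She should reanalyze the modulated portions for the 40-Hz steady-state response, which requires locking to the envelope.

She must first bridge each pulse linearly, from 100 µs before onset to 900 µs after, in the unfiltered contralateral mastoid channel referenced to Cz. Residual artifact can still test significant, so every patient needs five-minute, full-depth runs at 34, 37, 40 and 43 Hz. Unwrapped lag should climb about 11–18 degrees per hertz, corresponding to 30–50 ms. Patients with flat phase are unmeasurable.

After rejecting the 5% of segments with the widest voltage range, she should take the real and imaginary 40-Hz Fourier components, with mean m and covariance S. Hotelling's T² is N·mᵀS⁻¹m, and (N−2)T²/[2(N−1)] is compared with F(2, N−2) at p < 0.05.

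The revised draft should give the shallowest significant depth as an upper bound, flag deeper failures and avoid claims about perception.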